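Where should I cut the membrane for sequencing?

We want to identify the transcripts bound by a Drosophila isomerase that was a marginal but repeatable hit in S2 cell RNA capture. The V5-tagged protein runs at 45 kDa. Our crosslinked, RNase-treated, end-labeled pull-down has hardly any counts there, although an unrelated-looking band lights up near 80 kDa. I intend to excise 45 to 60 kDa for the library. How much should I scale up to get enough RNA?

Best answer: Scaling up may not help, because your slice could miss a rare, RNA-binding form at 80 kDa. Probe the radioactive membrane for V5, expose it long and overlay the images. Divide each band's background-corrected counts by its own unsaturated V5 signal. If the upper label matches V5 and requires both UV and the tag, excise it separately. Before attributing its targets to a cellular subpopulation, exclude cleavage after lysis using lysate incubation and protease inhibitors. Keep your original slice too, since poorly labeled protein may still carry RNA.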